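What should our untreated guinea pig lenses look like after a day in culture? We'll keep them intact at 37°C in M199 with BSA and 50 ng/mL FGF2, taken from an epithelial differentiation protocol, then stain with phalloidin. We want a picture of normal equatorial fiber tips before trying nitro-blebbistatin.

Your medium contains a signal at a strength meant to change cells. Tissue that responds to such a signal is no longer untreated, however healthy it looks. Since FGF restrains basal protrusions in mouse fibers, I suspect you'll see crowded tips and few lamellipodia, and could mistake those for normal guinea pig anatomy. That is an extrapolation in both species and dose.

Whole mouse lenses need only about 1 ng/mL for 24 hours, far below differentiation doses, and just 5–25 ng/mL packs their tips more tightly and further suppresses protrusions. Run 0, 0.5, 1 and 5 ng/mL beside freshly fixed guinea pig lenses, align the images at the fulcrum, and keep the best match. Titrate nitro-blebbistatin in that medium afterward, including doses below 40 µM, because mouse fibers tolerate 40 but look abnormal at 50.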